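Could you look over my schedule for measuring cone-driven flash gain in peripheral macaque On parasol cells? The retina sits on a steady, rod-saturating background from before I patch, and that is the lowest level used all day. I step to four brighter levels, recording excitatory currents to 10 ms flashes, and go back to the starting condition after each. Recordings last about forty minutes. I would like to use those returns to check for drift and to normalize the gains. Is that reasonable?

A curve plotted without checking those returns could mistake a fading recording for adaptation, so keep them. Your schedule is sound.

Going back to the starting condition causes trouble when that condition is darkness and the responses are weak and rod driven. A circuit nonlinearity suppresses such responses, and its strength depends on earlier light, so dark gain can change in a healthy cell. Your starting condition saturates the rods, and you never go below it. You therefore have no need for an extra dim reference, and can proceed as follows.

1. Let the cell settle on the starting background until successive flash responses agree.
2. Try a few flash strengths and choose one in the range where response is proportional to strength. Keep it fixed for every return, and collect enough trials to estimate uncertainty.
3. At each brighter level, adjust the flash to produce a similarly sized, unsaturated response. Use trials collected after gain has leveled off.
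4. Subtract each trial's preflash current, measure the response in a consistent way and divide by flash strength to obtain gain.
5. Go back to the starting background and wait for gain to plateau. Recovery from bright light takes time, so follow the responses instead of trusting a fixed delay. Check access resistance as well.
6. Compare each settled return with the first block. Exclude stretches with lasting shifts larger than trial-to-trial uncertainty can explain.
7. For the stable stretches, divide each test gain by the mean of the starting-background gains on either side. Report that background's intensity with the curve.

Vary the order of the brighter levels between cells so that intensity is not tied to elapsed time. If returns are low only after the brightest level, allow longer recovery before concluding that the cell has deteriorated.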